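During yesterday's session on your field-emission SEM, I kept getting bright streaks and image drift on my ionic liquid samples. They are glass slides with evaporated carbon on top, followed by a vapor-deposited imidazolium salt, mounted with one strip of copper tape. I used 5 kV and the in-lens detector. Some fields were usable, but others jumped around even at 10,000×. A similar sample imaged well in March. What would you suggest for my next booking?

This sounds like charging, most likely because the carbon is poorly grounded. For your next booking, try these in order:

1. Bridge the carbon to the stub at two corners with silver paint, ideally before depositing the liquid, and let it dry fully. Copper tape adhesive often conducts poorly.
2. Measure from carbon to stub on a spare area. Kilohms are fine, but megohms suggest bad contact or thin, broken carbon. Compare with the March sample if you have it.
3. Start at 1 to 2 kV with a small aperture, fast scans and frame averaging. Try the chamber secondary electron detector, which is less sensitive to charging.
4. Focus beside your target, because the beam can move and damage droplets.

If it persists, use 15 to 20 nm of carbon on ITO or doped silicon.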